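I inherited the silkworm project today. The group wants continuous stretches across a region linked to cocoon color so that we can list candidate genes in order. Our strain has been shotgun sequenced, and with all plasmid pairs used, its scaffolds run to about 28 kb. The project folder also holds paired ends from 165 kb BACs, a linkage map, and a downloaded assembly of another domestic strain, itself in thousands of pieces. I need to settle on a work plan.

Dividing 165 by 28 gives nearly six, which worries me. A BAC will tie one scaffold to another about six places along without ordering anything between them. Neighbors could land in separate, overlapping chains, stretching the region and scrambling my gene list. Having plenty of BACs does not protect me.

So I must lengthen the scaffolds before using them. The downloaded strain can do that for free. It was assembled independently, so its pieces should often run across our breaks.

I will first confirm that its marker order agrees with our map. Then I will align the two, chain strong hits into unique anchors, and join our scaffolds that follow one another on a single piece of theirs, with at least two supporting observations each. Only order, direction and rough spacing carry over. Copying bases would contaminate the strain differences we are looking for.

BAC pairs and map placement follow. Since I could inherit a false order wherever the strains differ structurally, I will plot genetic against physical positions across the cocoon region.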